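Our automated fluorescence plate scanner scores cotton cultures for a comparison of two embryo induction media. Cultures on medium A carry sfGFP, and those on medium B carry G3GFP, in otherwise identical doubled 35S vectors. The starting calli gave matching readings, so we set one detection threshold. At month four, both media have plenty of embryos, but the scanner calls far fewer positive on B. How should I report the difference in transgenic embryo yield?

First compare both reporters on the same medium, in stage-matched embryos from several independent lines. G3GFP can pale during cotton embryogenesis while sfGFP stays bright, so your callus threshold may be missing transgenic embryos on B.

Hold scanner settings constant, subtract empty-vector background and calculate G3GFP/sfGFP. A drop from the callus ratio implicates the variant, and bright sfGFP embryos show that the promoter still works. Genotype the scanner's negatives by PCR. Before attributing anything to the media, repeat their comparison with sfGFP in both groups.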